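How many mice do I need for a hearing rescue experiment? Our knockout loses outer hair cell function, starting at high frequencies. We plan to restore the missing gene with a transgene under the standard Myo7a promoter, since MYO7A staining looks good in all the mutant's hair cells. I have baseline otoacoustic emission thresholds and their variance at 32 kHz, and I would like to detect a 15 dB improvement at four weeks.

A power calculation on this design could lead you to conclude that your gene cannot rescue hearing when it never reached the relevant cells. High-frequency emissions depend on outer hair cells toward the base, where your promoter is essentially off. It tracks just the canonical Myo7a isoform. Your antibody also picks up other isoforms, probably including one from a separate start site. More mice will not make up for missing expression.

Change the driver first. You could put CAG ahead of a floxed stop cassette, your cDNA and polyA, and activate it with Atoh1-Cre. Pou4f3 or Myo15 regulatory elements are candidates if you need direct expression. These suggestions reflect common practice, so verify yours at four weeks. Using the same microscope settings for every turn, measure the positive fraction and the transgene-to-MYO6 intensity ratio, keeping inner and outer hair cells separate.

Once basal outer hair cells express it, allow roughly 16 × (SD / 15)² mice per group, with SD in dB, for 80% power at a two-sided 5% level. Confirm small numbers with an exact t-test calculation.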